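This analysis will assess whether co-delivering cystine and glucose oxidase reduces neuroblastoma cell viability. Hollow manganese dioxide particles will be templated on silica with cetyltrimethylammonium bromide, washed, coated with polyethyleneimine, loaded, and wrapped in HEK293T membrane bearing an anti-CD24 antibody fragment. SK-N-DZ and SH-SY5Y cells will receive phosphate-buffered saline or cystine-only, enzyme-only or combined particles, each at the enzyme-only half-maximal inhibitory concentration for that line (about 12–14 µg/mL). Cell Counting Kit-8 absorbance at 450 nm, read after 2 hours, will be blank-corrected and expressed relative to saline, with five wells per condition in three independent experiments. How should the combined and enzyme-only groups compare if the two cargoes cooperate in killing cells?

Glucose oxidase consumes glucose and generates hydrogen peroxide. Glucose loss limits the NADPH supply, while reducing cystine to cysteine draws on that same supply. Delivering both should therefore intensify disulfide and oxidative stress. By design, enzyme-only particles should leave about 50% of the saline signal in each line.

The carrier could contribute some toxicity through manganese release, polyethyleneimine or residual surfactant. However, the enzyme-only and combined groups receive the same coated carrier at essentially the same dose, so its contribution is shared and would not explain a gap between them. The cystine-only group also contains that carrier, and viability near the saline level there would indicate that it does little harm at 12–14 µg/mL. Carrier toxicity therefore does not undermine this comparison.

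The five wells will be averaged within each experiment, and the three experiments treated as the replicates for each line. To distinguish cooperation from two independent effects, combined viability will be compared with the product of the two single-cargo viabilities. For illustration, 90% with cystine alone and 50% with enzyme alone would predict about 45%. Any carrier toxicity is counted twice in that product, which makes the benchmark harder to beat.

If the cargoes cooperate, combined particles should give clearly lower absorbance than enzyme-only particles in both SK-N-DZ and SH-SY5Y cells, with viability well below 50% and below the value predicted for independent action.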